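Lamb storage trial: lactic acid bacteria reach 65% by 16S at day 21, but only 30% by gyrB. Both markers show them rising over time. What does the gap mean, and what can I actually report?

You can report that lactic acid bacteria increased in relative abundance, but their exact share is uncertain. The gap most likely reflects marker bias.

I would first check whether your pipeline discards parE. Broad degenerate gyrB primers also amplify this paralogue, and it can supply most reads from Carnobacterium and Leuconostoc. Primer mismatches and missing references can also cause undercounting.

Another source is copy number, since gyrB is single copy while these bacteria carry roughly four to nine 16S copies. That only inflates their share if they have more than their neighbours, and meat Pseudomonas, Brochothrix and enterobacteria also carry many, so it is unlikely to explain everything.

Compare the markers genus by genus, correct the 16S counts using rrnDB, and search the commonest rejected gyrB reads with blastx. Hits to parE or gyrB from lactic acid bacteria point to losses during analysis. Add the missing references, then divide each species' gyrB plus parE reads by the total for both genes, treating the result as semiquantitative. If there are few such hits or the gap persists, test primer bias with a mock community or group-specific qPCR.

Meanwhile, you could write: "Lactic acid bacteria increased in relative abundance during storage by both markers, reaching 65% of 16S reads and 30% of gyrB reads at day 21." State whether parE was counted, and update the 30% if you recover reads. Give the variation between replicates, and don't average the two figures or claim that they formed a majority of cells. To claim growth, you also need absolute numbers, such as MRS counts or qPCR, bearing in mind that Carnobacterium grows poorly on MRS.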